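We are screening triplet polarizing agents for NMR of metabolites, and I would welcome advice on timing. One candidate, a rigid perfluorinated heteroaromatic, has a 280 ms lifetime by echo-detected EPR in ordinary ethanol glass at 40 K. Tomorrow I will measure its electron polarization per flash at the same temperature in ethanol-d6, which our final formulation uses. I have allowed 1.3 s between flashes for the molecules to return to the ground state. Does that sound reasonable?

It may be too short. Your triplet decays at only 3.6 s⁻¹, and deuterating the glass could remove around 1 s⁻¹ despite the molecule having no hydrogens. Leftover triplets would then bias your polarization per flash.

Prepare for roughly a third more lifetime, around 380 ms. Begin tomorrow with flashes 4 s apart, record the echo out to 2 s, and fit the slow absorptive decay, provided the spins thermalize well before it. Then wait five measured lifetimes between flashes. Little evidence shows how widely that increase applies, so let this scan decide.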